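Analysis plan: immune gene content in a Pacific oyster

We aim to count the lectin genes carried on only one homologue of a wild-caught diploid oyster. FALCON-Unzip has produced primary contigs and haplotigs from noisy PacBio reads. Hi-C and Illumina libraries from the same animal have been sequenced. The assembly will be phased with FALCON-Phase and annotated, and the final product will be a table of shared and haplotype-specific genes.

Haplotigs will be kept at full length during phasing. By default, FALCON-Phase retains only the span that aligns to the primary, so a lectin cluster on a divergent end could be discarded and miscounted. Between structurally different haplotypes, such losses can total tens of megabases.

1. We will record baseline Merqury completeness, remove duplicates with purge_dups, and record length and completeness again.
2. We will edit the placement script to report every placed haplotig's start as zero and its end as its full length. The alignment will still determine its location.
3. Minced length will be reconciled with the combined input, counting unplaced haplotigs separately.
4. After phasing, Merqury will be run on both phases together. Missing k-mers at half the homozygous depth should barely increase.
5. Pseudohaplotypes will serve for annotation. Gene differences will come from unzip-style haplotigs aligned to the phased primary, because pseudohaplotypes fill gaps with primary sequence and make hemizygous genes look shared.

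Support for the edit is limited and does not establish correct positioning, so each reported absence will require confirmation from depth and breakpoint-spanning reads.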